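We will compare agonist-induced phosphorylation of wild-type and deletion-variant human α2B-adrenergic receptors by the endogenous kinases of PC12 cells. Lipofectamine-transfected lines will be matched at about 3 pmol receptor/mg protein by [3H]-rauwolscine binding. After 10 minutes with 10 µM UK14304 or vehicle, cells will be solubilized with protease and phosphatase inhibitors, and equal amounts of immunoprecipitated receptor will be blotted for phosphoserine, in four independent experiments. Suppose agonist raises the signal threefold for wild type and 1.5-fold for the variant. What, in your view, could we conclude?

I first wonder whether the antibody sees both receptors equally, since phosphoserine antibodies are sensitive to neighbouring residues. The common α2B deletion removes three glutamates from within a long acidic stretch of the third intracellular loop, leaving the serines and their immediate neighbours intact. A constant difference in detection would also cancel in each receptor's fold change. An antibody artefact therefore seems less likely than a real effect, particularly as acidic regions help G protein-coupled receptor kinases act on their substrates.

Then I consider the baseline. If the variant started with twice the phosphorylation, both receptors would reach the same stimulated level. I have no particular reason to expect that, and with equal receptor loaded, the vehicle lanes on the same blot will show it directly.

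Could the lines simply differ in how strongly they are stimulated? Receptor density is matched, and 10 µM UK14304 should nearly saturate both receptors. It would take a large loss of affinity to explain the gap, which is unlikely for a small deletion far from the binding pocket.

I would conclude that the variant undergoes less agonist-induced serine phosphorylation by endogenous PC12 kinases at ten minutes. Its signal rises by 50% against 200% for wild type, so its increase is about a quarter as large, given similar baselines. That fits impaired receptor kinase action and predicts weaker desensitization, although this experiment doesn't identify the kinase, separate rate from final extent, or measure desensitization itself.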